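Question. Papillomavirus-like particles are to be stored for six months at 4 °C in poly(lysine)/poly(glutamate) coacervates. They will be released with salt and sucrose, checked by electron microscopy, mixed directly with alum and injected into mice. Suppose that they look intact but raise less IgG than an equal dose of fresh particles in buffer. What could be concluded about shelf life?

Model answer. The groups differ in composition as well as age, because the storage material is injected too. A leftover carrier can obstruct later binding steps without visibly damaging its cargo. Here the polypeptides might cover epitopes or occupy alum, and their effect would be misread as decay.

Nothing firm follows about ageing. Parvovirus recovered from these coacervates and given with alum raises less IgG than free virus, even when unheated and infectious. The cause is unproven, and for these particles the same deficit is only a suspicion.

To test it, add a group given particles encapsulated and released on the same day, matching antigen and alum doses. Comparing stored particles with this group estimates ageing. Comparing this group with free particles estimates the cost of the procedure, for which carried-over polypeptides are a likely cause.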